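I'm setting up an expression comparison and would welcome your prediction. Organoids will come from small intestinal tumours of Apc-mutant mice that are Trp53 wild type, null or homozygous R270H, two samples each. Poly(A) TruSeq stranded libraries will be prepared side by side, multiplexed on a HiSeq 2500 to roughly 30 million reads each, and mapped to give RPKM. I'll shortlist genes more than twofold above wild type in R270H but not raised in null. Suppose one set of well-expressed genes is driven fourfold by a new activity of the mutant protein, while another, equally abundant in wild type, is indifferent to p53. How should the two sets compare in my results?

Let's picture ourselves inside an R270H cell. We have no wild-type p53, and the mutant protein is driving one set of genes to four times their usual level. In a null cell that activity is absent, so those genes stay near baseline. The indifferent genes carry on alike in all three genotypes.

Now we're harvested. Being chilled and freed from matrix could trigger stress transcripts within minutes, but our genotype doesn't wash out as an inducer would, and most messages last for hours. To drop from fourfold to twofold, we'd have to lose two thirds of the excess transcript, which is unlikely across a gene set during an ordinary prompt harvest. Lysis then fixes our state.

Could library preparation or counting make an indifferent message look doubled? As a rough example, a 2 kb transcript at 20 RPKM gives about 1,200 reads out of 30 million, with counting noise near 3%. Its induced counterpart gives about 4,800. Length and GC biases largely cancel because we compare each gene with itself in libraries prepared side by side. Differences between organoid lines will be larger, and with two samples they may push an occasional gene across the cutoff, but they are unlikely to move a whole set.

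Our messages also compete for reads. If the driven set began as 1% of the mRNA, quadrupling it would enlarge the pool by 3%, giving measured ratios of about 3.9 and 0.97. It would have to start at a third of all mRNA to pull fourfold down to twofold, which is implausible here.

We should therefore see the driven set at close to four times wild-type RPKM in R270H and near wild-type levels in null, so it makes the shortlist. The indifferent set should stay near a ratio of one in both and be excluded.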